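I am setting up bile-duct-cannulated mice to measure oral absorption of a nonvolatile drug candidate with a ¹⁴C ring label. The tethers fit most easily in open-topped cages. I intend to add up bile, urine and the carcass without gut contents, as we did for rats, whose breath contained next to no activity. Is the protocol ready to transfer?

Collect the animals' breath too. Rat results cannot exclude mice metabolizing the label to CO₂, and omitting that carbon understates absorption. Run the cannulas through sealed ports in flow-through chambers. Pull the exhaust through paired isopropanol traps and then paired 1 N NaOH traps, on ice, throughout collection, and add their counts to your sum. Include your lowest dose. Too little is known to predict the loss, so use open cages only after a matching, full-length pilot shows it is negligible. Check again for any later dermal work, where it may be larger.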